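To identify stem-cell genes in liver flukes, researchers halt division with hydroxyurea and look for transcripts that return after washout. Prolonged high doses can leave division suppressed, perhaps by killing the cells, although body growth restarts. True candidates then fail the test.

To study muscle stem-cell activation, researchers injure mouse muscle with barium chloride. Large volumes kill more stem cells and delay division, so activation seems sluggish despite normal-looking later regeneration. In each case, collateral injury hides behind a reassuring general measure.

Exercise.

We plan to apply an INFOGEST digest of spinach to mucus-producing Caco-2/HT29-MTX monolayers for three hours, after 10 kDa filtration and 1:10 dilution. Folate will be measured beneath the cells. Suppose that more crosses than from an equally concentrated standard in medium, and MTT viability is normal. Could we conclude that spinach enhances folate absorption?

Solution. The digest is the potentially injurious treatment, and MTT is the reassuring measure. Whereas the earlier injuries depress the readout, a damaged barrier would raise it, creating false enhancement.

In plain Caco-2 layers, such filtrate can sharply lower electrical resistance without affecting MTT, whereas 3 kDa filtrate at 1:10 is generally tolerated. Evidence across laboratories is mixed, and for this co-culture leakage is only a suspicion. Compare both filtrates of spinach and water digests, reading resistance before and after three hours. Interpret folate transport only where viability and the after-to-before resistance ratio reach 80% of medium-only controls.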